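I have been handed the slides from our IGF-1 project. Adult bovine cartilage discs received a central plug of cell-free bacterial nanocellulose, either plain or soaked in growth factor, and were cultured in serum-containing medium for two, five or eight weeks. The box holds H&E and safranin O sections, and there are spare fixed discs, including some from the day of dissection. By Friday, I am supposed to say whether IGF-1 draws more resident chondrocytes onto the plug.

Most people would count the cells on each plug and pick the higher mean. But I need to ask how those cells got out of dense cartilage. Cultured explants gradually lose their thin surface layer, the lamina splendens, and the loosened matrix seems to let chondrocytes escape. If IGF-1 preserves that surface, the plain plugs could win just because their cartilage is deteriorating.

So every section needs two readings, one for the cartilage and one for the plug.

I will blind the slides and use vertical sections that include the articular surface. The dissection-day discs will show me the preparation damage. Along the entire surface, I will grade erosion as 0 for smooth, 1 for lamina splendens lost, 2 for moderate superficial erosion and 3 for complete surface loss. Safranin O intensity is no shortcut, since it can stay strong while the surface peels.

On the plug, no cells will score 0, one to four will score 1, five to nineteen will score 2, and a confluent layer will score 3. I will keep raw counts and note outgrowth on the cartilage. Interior cells get their own column, probably empty because the pores are smaller than chondrocytes.

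With one summary per disc, I will plot both readings by treatment and week. I will report the raw comparison, then compare discs of similar grade and culture time. If grades barely overlap, I cannot separate attraction from release.

Extra cells with extra erosion would suggest release. Fewer cells with smoother cartilage would suggest protection, leaving attraction possible. Extra cells without extra erosion would favour recruitment, though division could contribute.

The spares can go for scanning electron microscopy to look for peeling and emerging cells, and collagen I staining to detect fibroblast-like change.

This explanation rests on association, grade matching is unvalidated, and labs disagree. I must check the relationship across our own animals.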